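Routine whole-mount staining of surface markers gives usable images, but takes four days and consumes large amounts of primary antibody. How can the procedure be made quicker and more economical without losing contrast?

I would switch to directly conjugated primaries, stain in the smallest volume that covers the tissue, and incubate at room temperature. For samples up to a few hundred micrometers thick, this can usually bring four days down to about a day and a half.

- Trim or bisect the tissue first. Diffusion time rises with the square of thickness, so halving it can cut incubation roughly fourfold.
- Fix lightly, with 2 to 4% formaldehyde for 30 to 60 minutes for small pieces, to preserve surface epitopes.
- Block for one hour in 5% serum, adding Fc block for tissues rich in immune cells. Thin samples may need no detergent, while dense ones often need 0.1 to 0.3% Triton X-100.
- Stain with all conjugates together in 50 to 100 µl, overnight with gentle agitation, in a sealed small tube protected from light. Start at 2 to 5 µg/ml, with 0.02% azide. Dropping from 500 to 50 µl saves 90% of the antibody at the same concentration.
- Wash four times for 30 minutes in several milliliters. Generous washes cost little and protect your contrast.

Before switching, compare your current protocol with the short one at your usual antibody concentration, half and a quarter. Use matched pieces and identical imaging settings, and measure signal against background at the center as well as the edge. A bright rim with a dim core means too little time or antibody depletion, while uniform haze calls for less antibody or more washing.

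Direct conjugates are dimmer, so put the weakest marker in Alexa Fluor 647, where autofluorescence is low. If it still needs amplification, keep indirect staining for that marker and use a smaller Fab secondary. For thin, accessible tissues or epitopes sensitive to fixation, staining live for 30 to 60 minutes at 4°C and then fixing can finish the job in a day.

Where large volumes are unavoidable, diluted primary kept at 4°C with azide can often be reused two or three times, though quantitative comparisons deserve fresh solution.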